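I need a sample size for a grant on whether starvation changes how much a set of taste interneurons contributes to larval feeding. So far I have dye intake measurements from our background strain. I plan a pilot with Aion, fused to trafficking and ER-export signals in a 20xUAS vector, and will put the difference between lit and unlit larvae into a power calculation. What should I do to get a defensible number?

Build the pilot line at 5xUAS, which can suffice for silencing. At 20xUAS, this Aion fusion can impair unlit behavior, shrinking your effect and inflating your sample size. The risk is established in only one neuron type and is not universal: with KCR1, you would start from validated 20xUAS stocks.

In both feeding states, compare unlit, retinal-fed experimental larvae with driver-only and effector-only controls. If intake differs, block stray light, close Aion at 595 nm, and repeat. Reduce expression if it still differs. Calculate power only once the baselines match.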